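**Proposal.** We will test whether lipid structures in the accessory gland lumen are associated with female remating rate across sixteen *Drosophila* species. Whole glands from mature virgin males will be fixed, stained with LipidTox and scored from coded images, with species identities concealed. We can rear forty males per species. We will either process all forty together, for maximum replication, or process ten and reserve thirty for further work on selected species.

**Review.** Observer bias is the customary objection to visual scoring, but the coded images dispose of it. I am more troubled that one treatment is expected to penetrate sixteen different tissues equally. Where material resists a reagent's passage, its interior seems unresponsive. Chromosome mappers find that a DNA-cutting enzyme which works in thin fixed sections does poorly in thick ones, possibly because it diffuses through them too slowly.

Here LipidTox has to traverse the gland wall, which can stop it in one species although related species stain well. The errors will all run toward absence, and could create or erase your association with remating. Forty concordant glands would offer no protection, since all would have the same kind of wall.

Please adopt the second design, and state that species with faint or negative whole mounts will be coded unknown. Use their reserved males for three tests. Most importantly, puncture glands, stain with LipidTox at 1:50 for an hour, and image the retained secretion near the opening, with a positive species as a handling control. Repeat this with LysoTracker Deep Red at 1:100. Finally, examine living glands by differential interference contrast. Luminal structures that stain for neutral lipid establish presence, while absence requires all three tests to be negative. Species with conflicting results should remain unknown in the analysis.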